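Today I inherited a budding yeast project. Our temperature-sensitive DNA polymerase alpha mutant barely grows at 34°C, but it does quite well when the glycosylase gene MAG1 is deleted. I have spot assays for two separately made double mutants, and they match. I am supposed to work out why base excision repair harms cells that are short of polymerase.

I should blot for the polymerase before explaining anything. I'll grow the wild type, the single mutant and both scored isolates at 25°C, shift them to 34°C until the single mutant's protein is depleted, and compare bands against a loading control. If the doubles have their polymerase back, they aren't short of it, and I must withhold the repair claim. Matching isolates don't reassure me, since a sick, possibly mutagenic strain can pick up suppressors each time it is built. Only genetic tests would tell me what restored the protein.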